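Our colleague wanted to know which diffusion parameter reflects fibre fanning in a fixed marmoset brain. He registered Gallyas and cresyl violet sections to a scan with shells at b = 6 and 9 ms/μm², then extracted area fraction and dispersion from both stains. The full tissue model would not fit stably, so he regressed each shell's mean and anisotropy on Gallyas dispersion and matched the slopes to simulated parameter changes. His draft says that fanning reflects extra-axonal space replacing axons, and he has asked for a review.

The draft's conclusion is what myelin density could produce unaided. Fanning regions tend to contain less myelin, so his slopes probably carry both effects. Dispersion and reduced axon fraction lower anisotropy alike, but dispersion leaves the spherical mean untouched. Even a slight mean shift inherited from density can hand the wrong candidate near certainty.

He should inspect the correlations among all four stain metrics, then refit Y = Xβ with an intercept and all four centred metrics together. That is the essential revision.

He can then multiply the adjusted slopes by Gallyas dispersion's 0.1th to 99.9th percentile range to get Δy, and bootstrap voxels for its covariance C. With each candidate's simulated derivative mean μ and covariance Σ, he should rescore Δy ~ N(aμ, a²Σ + C), integrating over signed change size a and normalising.

Evidence on how often the winner switches is limited, so he should show both fits beside their predicted patterns. Pure dispersion should leave every shell's mean essentially flat. If nothing matches, he should call the effect unexplained.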